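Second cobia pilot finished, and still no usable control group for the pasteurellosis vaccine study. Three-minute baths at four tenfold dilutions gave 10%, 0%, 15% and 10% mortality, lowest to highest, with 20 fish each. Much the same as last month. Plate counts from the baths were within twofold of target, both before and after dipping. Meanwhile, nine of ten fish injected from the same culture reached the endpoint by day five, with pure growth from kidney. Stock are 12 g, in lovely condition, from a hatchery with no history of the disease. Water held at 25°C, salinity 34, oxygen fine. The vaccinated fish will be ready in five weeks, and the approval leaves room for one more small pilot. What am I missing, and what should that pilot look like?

My best bet is that the bacteria need a way in. This organism appears to cross intact skin and mucus poorly, so brief baths can fail in undamaged fish even at high doses, while a small wound can make mortality follow dose. That's uncertain in cobia, and three minutes may simply be too brief. The injections show that the culture is virulent and the fish susceptible, and your counts rule out a dosing error. Did the bath casualties yield Photobacterium from kidney? If not, they may be background losses.

I'd use the pilot to test wounding and secure a fallback together. Keep the culture method and water conditions unchanged. Anaesthetise each fish, make one 1 to 2 mm scalpel cut on the tail, and promptly bathe for three minutes, testing your top two concentrations. Include a cut, sterile-bath sham on separate water, and intact fish bathed for 60 minutes at the top concentration, with their own sham. Aim for two tanks of ten per bath treatment. Aerate well, monitor oxygen and plate before and after as you have been. Alongside, inject groups of eight to ten intraperitoneally with your previous dose diluted tenfold, a hundredfold and a thousandfold, plus a saline group. If numbers are tight, drop the 60 minute baths first.

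Use fish from the same cohort as the vaccinates, ideally spare unvaccinated ones. Cobia will be considerably bigger in five weeks and may be less susceptible, so start in about two weeks, observe for 14 days, and leave a week to decide. Keep the same humane endpoints, culture kidney from every casualty, and check now that the approval covers wounding and longer baths.

Decide the rule beforehand. If a bath gives about 60 to 80% confirmed disease in both tanks with healthy shams, use it, with any cuts made identically in vaccinates and controls by a blinded operator. Otherwise, take the injection dose giving about 60 to 80%, leaning higher to allow for growth. A cut bypasses the skin and injection bypasses all mucosal defences, so either may understate an immersion vaccine's benefit, but you should get an interpretable study. Cohabitation with injected fish is more natural, but uninjured tankmates seem rarely to catch this infection, so don't stake your last pilot on it.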